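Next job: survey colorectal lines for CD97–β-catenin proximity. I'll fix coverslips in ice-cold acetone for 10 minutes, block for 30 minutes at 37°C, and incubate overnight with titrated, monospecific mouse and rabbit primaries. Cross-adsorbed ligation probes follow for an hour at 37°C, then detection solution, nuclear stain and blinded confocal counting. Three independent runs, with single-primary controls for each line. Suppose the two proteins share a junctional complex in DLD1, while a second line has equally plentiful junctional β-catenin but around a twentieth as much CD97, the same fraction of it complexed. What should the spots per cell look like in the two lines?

Cold acetone precipitates proteins and extracts lipids, exposing the cytoplasmic face of junctions. It can lose soluble proteins, but anchored junctional complexes should largely remain, and both lines receive the same treatment. It also attacks polystyrene, so fixation belongs in glass.

The antibodies and probes could bind nonspecifically beside abundant β-catenin and generate spots without CD97. A spot, however, requires both probe types within a few tens of nanometres. Monospecific, titrated primaries, blocking and cross-adsorbed probes make such pairings uncommon. To erase the difference between the lines, background would have to rival the DLD1 signal itself, which is unlikely. It could matter near the second line's much lower count. The β-catenin-only control measures stray probe binding there, while CD97-depleted cells given both primaries would test stray primary binding if that weak signal became important.

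The detection reagents ligate and amplify each successful pair into a spot approaching a micrometre across. Crowded junctional spots can merge, undercounting DLD1 and compressing the ratio without reversing it.

DLD1 should therefore show many spots, concentrated at cell contacts, and the second line far fewer, roughly a twentieth after background subtraction. For illustration, 40 specific spots per DLD1 cell would correspond to about two, with some cells showing none. Single-primary controls should be nearly blank. Equal β-catenin does not equalize the counts, because CD97 limits the number of complexes. The low count reflects lower CD97 abundance and does not indicate a weaker tendency to associate.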